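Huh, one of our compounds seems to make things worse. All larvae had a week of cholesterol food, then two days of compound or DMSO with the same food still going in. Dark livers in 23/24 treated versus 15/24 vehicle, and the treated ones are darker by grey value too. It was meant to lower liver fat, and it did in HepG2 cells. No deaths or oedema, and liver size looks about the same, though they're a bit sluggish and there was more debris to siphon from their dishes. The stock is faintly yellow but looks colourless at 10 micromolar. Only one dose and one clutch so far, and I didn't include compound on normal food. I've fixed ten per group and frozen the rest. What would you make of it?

I suspect the compound is making them mildly unwell and they've stopped eating. The extra debris may be uneaten food. After a week of cholesterol, roughly a third of livers can stay clear while larvae keep feeding, but nearly all darken after two days unfed. Lost appetite alone could therefore explain your result, which HepG2 cells wouldn't reveal. I wouldn't drop it on one dose and one clutch.

There are three explanations worth separating:

- Reduced feeding fits best. Give fluorescently labelled food and score gut filling after 30 to 60 minutes. If intake is down and unfed vehicle larvae darken similarly, lower the dose or dose between meals.
- The compound may cause steatosis directly, for example by impairing mitochondrial fat oxidation, which would also explain the sluggishness. Suspect this if treated livers are fattier than vehicle even when neither group is fed. You'd then need a lower dose or another analogue.
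- The darkness may not be fat, since injured liver can also turn opaque. Lipid staining will settle that, and should replace grey value if they disagree. The faint yellow colour is unlikely to matter.

Start with Oil Red O on your fixed larvae, staining both groups together and scoring blind, provided they haven't been stored in methanol or ethanol, which extract lipid. Look at their guts first, because empty guts in the treated group would be a free clue. Keep two or three per group for H&E. Save the frozen ones for now, as whole-body triglyceride can fall while liver fat rises.

Next, run vehicle and 1, 3 and 10 micromolar on both cholesterol and plain food. Add cholesterol-raised vehicle and 10 micromolar groups left unfed for the full two treatment days, since one day may change little. Compare those by grey value and staining, as nearly all may be dark. Aim for about 20 larvae per group across replicate dishes, with matched DMSO and water changes, and repeat in two more clutches. Image before dosing too, so you can see whether livers actually worsen.

If a lower dose preserves feeding and reduces fat, you still have a candidate. If fat rises in larvae that eat and swim normally, I'd move on to another compound.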